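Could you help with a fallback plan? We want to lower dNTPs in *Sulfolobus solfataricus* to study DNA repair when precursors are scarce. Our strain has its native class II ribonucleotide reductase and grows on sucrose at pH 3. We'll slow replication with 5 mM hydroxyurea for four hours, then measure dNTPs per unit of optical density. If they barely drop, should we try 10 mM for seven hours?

Before escalating, consider that you are trying to drain a reservoir with a treatment that narrows its outlet. Unless inflow is cut as well, the level tends to climb until feedback or breakdown catches up.

The inflow here comes from a reductase that hydroxyurea appears to spare, and the outlet is DNA synthesis. Harsher treatment may well give you lower readings, because dead cells lose nucleotides while still scattering light. You would then attribute the repair defects of a dying culture to precursor scarcity.

At these doses, expect dATP, dGTP and dTTP to double or triple relative to total NTPs, probably because they go unused. Only dCTP falls, by up to half. The evidence is thin and other labs' results are mixed, so make testing this your next experiment.

Run several doses and times, including the mildest that slows replication, and follow viability and DNA content. Quantify the four dNTPs and four NTPs in each extract. Divide by summed NTPs only if they follow intact cell number, since a rise in NTPs would also imitate depletion. Otherwise, use amounts per intact cell. If most dNTPs hold steady or rise, drop hydroxyurea for this purpose and try reducing expression of the reductase itself.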